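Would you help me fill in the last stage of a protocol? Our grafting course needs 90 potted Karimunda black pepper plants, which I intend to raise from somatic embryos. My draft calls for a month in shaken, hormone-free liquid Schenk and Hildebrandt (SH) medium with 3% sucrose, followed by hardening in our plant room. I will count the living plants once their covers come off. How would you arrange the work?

Replace the sucrose in your conversion medium with 3% glucose. On 3% sucrose, Karimunda plantlets make weak taproots, and about half die in hardening even after a charcoal rooting passage. On glucose, the taproots grow thick and branched, and nearly all the plants live.

Build up your embryos in darkness on SH with 1% sucrose, since they barely multiply in 3% glucose. Then shake torpedo-stage and older embryos in the glucose medium under 16-hour days, renewing it on day 15. On day 30, pot them directly and cover them with moistened clear bags for 15 days.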